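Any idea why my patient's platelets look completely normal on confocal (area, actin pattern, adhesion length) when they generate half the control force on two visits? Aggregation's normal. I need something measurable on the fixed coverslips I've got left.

My best bet is a partial defect in myosin activity. Platelets need little contraction to spread, aggregate and build normal-looking fibres, so halving force can leave confocal morphology intact while loosening the packing within bundles and adhesions.

I'd spend the best coverslips measuring that packing. By STED, look for lower background-subtracted phalloidin intensity per bundle width and dimmer myosin IIA clusters. By dSTORM with DBSCAN clustering, look for larger, sparser vinculin nanoclusters within adhesions. Unmounted coverslips suit dSTORM with Alexa Fluor 647, whereas mounted ones may work for STED, depending on the dye. Optimise on spare controls, then analyse about 30 cells per sample blinded, from both visits and several healthy donors if possible, with matched staining and settings. Packing is an indirect readout and isn't validated for patient defects, so check that you can detect the change in healthy platelets treated with 3 µM blebbistatin.

Keep one patient and control pair to stain for myosin IIA and phospho-myosin light chain (Ser19). Measure their ratio per cell at identical settings. A low ratio points to signalling through ROCK or myosin light chain kinase, while low or clumped myosin suggests a myosin defect. Phospho-epitopes fade in storage, so stain soon and use controls fixed at the same time.

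OrientationJ can quantify actin alignment in your existing images without using any sample, though it will probably be normal. If packing is normal too, the defect may be purely functional, and I'd move to clot retraction on fresh blood and a platelet gene panel including MYH9. Check platelet size, neutrophil inclusions and medications too.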